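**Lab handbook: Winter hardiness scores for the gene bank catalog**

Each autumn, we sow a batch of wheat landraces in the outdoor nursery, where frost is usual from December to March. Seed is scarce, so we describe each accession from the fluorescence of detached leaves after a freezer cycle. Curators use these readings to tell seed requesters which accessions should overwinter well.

1. Collect undamaged leaves in late winter, after weeks of frost and before regrowth, because newly hardened foliage predicts survival poorly.
2. After freeze-thawing, rank on the fluorometer's trapping (TRo/CS), electron transport (ETo/CS) and reaction-center densities (RC/CSo, RC/CSm), because higher values indicate hardier accessions.
3. Correlate each with dissipation (Fo − TRo/CS) across that date's accession means. Resample later unless all four correlations are negative, since other patterns suggest incomplete acclimation.
4. Verify important scores by whole-plant regrowth, because this screen was derived retrospectively.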